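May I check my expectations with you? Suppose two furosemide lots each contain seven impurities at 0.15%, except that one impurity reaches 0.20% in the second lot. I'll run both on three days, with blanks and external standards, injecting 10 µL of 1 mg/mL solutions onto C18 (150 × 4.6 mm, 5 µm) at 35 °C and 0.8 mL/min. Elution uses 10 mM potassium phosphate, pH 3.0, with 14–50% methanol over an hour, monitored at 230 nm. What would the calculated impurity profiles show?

I'll start with the amounts. Each injection carries 10 µg of furosemide, with 15 ng of each impurity at 0.15% and 20 ng at 0.20%. That is a modest column load, and these aromatic impurities should be readily measurable at 230 nm. Even if the main peak approached detector saturation, external impurity standards would keep it out of the calculation. The buffer won't run out either, since roughly 30 nmol of drug meets 8 µmol of phosphate per minute.

Could daily variation change the profile? Furosemide and its acidic relatives are somewhat sensitive to pH near 3, and the gradient rises only 0.6 percentage points per minute. Small pH, temperature or composition errors could move peaks by roughly tenths of a minute to a minute. However, neighbours mostly move together, and merging would require an already marginal pair, which nothing here suggests. A 2% flow error changes areas by about 2%, and same-day standards cancel it. The difference I am looking for is 33%.

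I also consider photodegradation, since converting a few hundredths of a percent of the parent would matter. That is plausible for solutions left in daylight for three days, but unlikely with the usual fresh, light-protected preparations.

I expect all seven impurities near 0.15% in the first lot, totalling about 1.05%. The second should show six near 0.15% and one near 0.20%, totalling about 1.10%. With rough scatter of 0.005 to 0.01 percentage points per impurity, the elevated peak should stand out on all three days despite small retention shifts.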